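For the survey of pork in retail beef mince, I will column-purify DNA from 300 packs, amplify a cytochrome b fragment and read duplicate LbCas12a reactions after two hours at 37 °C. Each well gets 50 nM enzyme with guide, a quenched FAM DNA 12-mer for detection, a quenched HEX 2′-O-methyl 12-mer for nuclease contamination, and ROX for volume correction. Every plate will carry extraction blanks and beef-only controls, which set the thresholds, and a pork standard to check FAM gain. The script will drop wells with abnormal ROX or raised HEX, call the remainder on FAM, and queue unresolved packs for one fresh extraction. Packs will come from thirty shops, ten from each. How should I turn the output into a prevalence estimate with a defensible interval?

My 300 packs are really thirty clusters, since packs from one shop may share a grinder and supplier. A simple binomial interval would probably be too narrow. Before fixing that, though, I need to know that exclusion is unrelated to pork content.

ROX failures should mostly reflect pipetting, so losing those wells is unlikely to bias the estimate. Blanks and beef controls cover widespread carryover and cross-reaction. HEX is less clearly neutral. After PCR, a positive well may hold enough target to activate most of the 50 nM Cas12a, which could exhaust the FAM reporter within minutes. For the rest of the two hours, the HEX oligo faces little competition for the enzyme. Its 2′-O-methyl groups should slow cleavage greatly, but labs report mixed results on whether Cas12a cuts such oligos, and I am not sure the protection lasts that long.

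If they do not, true positives will cross a HEX threshold set by controls in which Cas12a never switches on. Fresh extraction would reproduce the failure, and prevalence would come out too low. The pork standard would not warn me while I use it only for FAM gain, although its HEX reading would expose either this cleavage or spectral bleed-through.

Before running survey plates, I will compare HEX at two hours in clean, strongly positive pork standard wells and beef controls. If they match, the script stands. If pork raises HEX, FAM-positive wells will be dropped only when HEX exceeds the range of those standards. I will then divide positive packs by resolved packs, counting each once and treating discordant duplicates as unresolved until repeated. The 95% interval will be a Korn–Graubard interval with shops as clusters and 29 degrees of freedom, reported alongside the estimates obtained by counting all unresolved packs as negative and then positive. The figure will describe detectable pork DNA in packs from shops like these, with each shop sampled equally.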